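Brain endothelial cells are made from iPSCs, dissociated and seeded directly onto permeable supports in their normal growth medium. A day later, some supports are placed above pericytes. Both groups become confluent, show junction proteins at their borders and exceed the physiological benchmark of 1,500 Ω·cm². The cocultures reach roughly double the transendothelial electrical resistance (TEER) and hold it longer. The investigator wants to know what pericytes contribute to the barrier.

**Question 1. Does the difference establish that pericytes induce a tighter barrier?**

No. The cells were replated without ROCK inhibitor, so the monoculture may be performing at about half its capacity. The inhibitor is often saved for thawing, but fresh cells also attach and spread better with it. Pericytes can restore the resistance lost through stressful plating, which makes repair look like induction. A compromised sheet can still be confluent, stain normally and pass the benchmark.

**Question 2. How should the comparison be set up?**

Release the cells with Accutase for 15–20 minutes. Make one suspension in endothelial medium containing **10 µM Y-27632, regardless of whether the cells have been frozen**, and distribute it onto supports coated with collagen IV and fibronectin. Twenty-four hours later, exchange the medium on both sides for the same medium without the drug.

After that exchange, set the coculture supports over pericytes at about a 1:5 ratio of pericytes to endothelial cells. Keep all groups in endothelial medium. Keep pericytes off the surface that receives the endothelium, where they can wipe out most of the resistance.

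Take daily readings for a week from duplicate supports in three or more independent differentiations. Calculate TEER as (measured resistance − blank resistance) × support area. Present the absolute peaks, and express each time course relative to its own differentiation's monoculture peak.

**Question 3. What would separate repair from a further benefit?**

Run monocultures and cocultures both with and without the first-day inhibitor. Repair is indicated when pericytes help only the untreated cells, raising them to around the treated monoculture level. Further tightening is supported when they surpass a treated control that stays high. Each line deserves this test, because the supporting evidence is narrow and modest benefits remain possible. The answer says nothing about transcytosis, or about primary or immortalized endothelium.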